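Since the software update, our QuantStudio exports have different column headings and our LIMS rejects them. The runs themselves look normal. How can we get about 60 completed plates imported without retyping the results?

Convert the exports to the old layout with a short script. The results shouldn't need retyping or rerunning.

1. Back up everything, and check whether the software offers a legacy export format, which may solve it outright.
2. Compare a new export with one the LIMS accepted. Look for renamed headings (often CT to Cq), column order, metadata rows, delimiters and how undetermined wells appear.
3. Batch convert copies with Python, R or Power Query, matching columns by name and stopping on anything unexpected.
4. Import one plate and verify sample IDs, wells, targets and values, then load the rest and reconcile row counts.

Avoid reanalysing the runs, which can shift Ct values. For future plates, have your LIMS administrator update the import mapping, which could also clear the backlog if done promptly.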